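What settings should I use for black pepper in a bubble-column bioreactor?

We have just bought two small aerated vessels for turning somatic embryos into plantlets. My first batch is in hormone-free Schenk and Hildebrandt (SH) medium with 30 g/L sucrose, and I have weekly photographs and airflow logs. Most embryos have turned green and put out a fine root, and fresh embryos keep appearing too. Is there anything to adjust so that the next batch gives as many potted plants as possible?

Before touching the airflow, swap all that sucrose for 30 g/L glucose. Fine roots and continued budding are typical of pepper converted on sucrose. The vessel looks productive, yet you should expect only around half the plantlets to establish. On glucose they build stout, branching taproots, and losses after potting are usually slight. Fructose leaves roots thin, and even a glucose-fructose blend is worse than glucose alone.

Load torpedo to cotyledonary embryos at about 1 g per litre of full-strength SH, pH 5.8, still without hormones. Run at 25°C with 16 hours of light and change the liquid after 15 days. After a month, well-rooted plantlets can go straight into 1:1 sand and potting soil, under damp clear bags for 15 days. Your multiplication cultures should stay on sucrose, at 10 g/L.

The recipe comes from shake flasks in a single lab, so verify it in your equipment. Do at least three runs with each sugar, alternating vessels, and compare hardened plants per starting embryo. Note root thickness and glassiness too, since a simple root count conceals the problem.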